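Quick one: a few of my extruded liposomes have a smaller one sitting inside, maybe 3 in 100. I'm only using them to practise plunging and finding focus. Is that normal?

Yes, that's normal, and 3 in 100 is a good result. Extrusion makes mostly single-walled liposomes, but a few nested ones nearly always survive or form as membranes fold and reseal. Some may just be two liposomes overlapping at different heights in the ice. There's no need to change or remake anything.

They make a good practice sample, because they tell you a lot about your technique:

1. For plunging, start with 3 µL on a freshly glow-discharged grid and try blots of two, four and six seconds, keeping everything else fixed. Round liposomes in smooth, clear ice are what you want.
2. Use their positions to judge thickness. Large ones crowding the rim of a hole with an empty centre usually mean the middle is too thin, so blot less. Dark, murky holes call for a longer blot.
3. To find focus, set eucentric height, then work on the carbon beside the hole with the live FFT running. The Thon rings spread outwards as you approach focus, and image contrast reaches its minimum there.
4. From that point, go about 3 µm underfocus to see the liposomes easily, then try 1 to 1.5 µm. At around 2 Å per pixel or finer, you should see the bilayer split into two dark lines, a handy sign of good ice and focus.

If most of the liposomes sit on the carbon, which is common, apply a second drop after a quick manual blot. It's also worth sacrificing one hole to repeated exposures until it bubbles, so you learn what beam damage looks like.

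Should you later need fewer nested ones for an experiment, do five to ten freeze and thaw cycles before 21 passes through a 100 nm membrane. For now, keep this batch in the fridge and carry on.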